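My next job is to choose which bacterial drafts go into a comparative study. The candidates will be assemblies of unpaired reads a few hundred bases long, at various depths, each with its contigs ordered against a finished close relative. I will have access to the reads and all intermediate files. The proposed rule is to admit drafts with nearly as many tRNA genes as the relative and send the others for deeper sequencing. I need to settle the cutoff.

Unpaired reads of a few hundred bases, judged against a finished genome: that combination makes me distrust the rule. In E. coli K-12, unpaired 400-base reads put through Newbler and SynMap yield only about half the reference's tRNA genes, anywhere from 10-fold to about 50-fold coverage. Nearly all the missing genes belong at contig breaks in tandem clusters and rRNA operons, which the reads likely fail to cross. I should expect a shortfall here too and measure its size, or I risk rejecting sound drafts and buying useless depth.

First, I will fix one tRNA predictor and one set of parameters, and scan the finished relative. That gives me a baseline free of differences between annotation tools.

Second, I will scan each draft twice, once as the complete contig set, unplaced pieces included, and once as the ordered sequence. Genes may be lost during assembly or may linger as collapsed copies on discarded contigs.

Third, I will align each draft to its relative and make a table with a row per locus, noting where the gene appears and whether it lies at a break. This is the step that matters most, because equal totals can hide quite different losses.

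Fourth, I will search the raw reads for anything I am tempted to call deleted. A solitary gene missing from the middle of a contig deserves the closest look.

Fifth, where losses sit at repeat breaks, I will retain unplaced contigs carrying tRNAs and try a lower target, taken from trusted assemblies processed identically. My report will say which sequences were scanned.

Finally, meeting that target does not show adequate depth, so I will also compare contig numbers among similarly processed drafts.

I will replace the proposed cutoff with that calibrated target and send nothing back solely for having few tRNAs.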